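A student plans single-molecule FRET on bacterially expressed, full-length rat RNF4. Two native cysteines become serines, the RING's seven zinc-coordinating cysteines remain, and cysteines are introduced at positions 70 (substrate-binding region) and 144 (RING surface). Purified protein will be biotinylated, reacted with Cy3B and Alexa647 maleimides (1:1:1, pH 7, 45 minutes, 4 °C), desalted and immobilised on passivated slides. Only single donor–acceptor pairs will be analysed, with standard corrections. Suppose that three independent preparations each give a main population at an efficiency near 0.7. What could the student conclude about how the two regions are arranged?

Interpreting the efficiency requires the dyes to be at positions 70 and 144, so could the maleimides have attacked the seven RING cysteines instead? Zinc-bound thiolates in a folded RING react much more slowly than exposed cysteines. With only one equivalent of each dye and a short, cold reaction at pH 7, the introduced sites should take most of the label. A damaged minority is unlikely to account for the main population.

Taking a Förster radius of roughly 6 nm, r = R₀(1/E − 1)^(1/6) gives an apparent separation of about 5 nm. The 74 intervening residues would span over 25 nm if fully stretched, or roughly 6–7 nm as a free coil. Because this segment is flexible, the efficiency averages over rapidly exchanging conformations and does not define a fixed distance or direct contact.

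The student can conclude that RNF4 favours fairly compact conformations, with its substrate-binding region lying near the RING, roughly 5 nm away on average, rather than held out at the end of an extended chain.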